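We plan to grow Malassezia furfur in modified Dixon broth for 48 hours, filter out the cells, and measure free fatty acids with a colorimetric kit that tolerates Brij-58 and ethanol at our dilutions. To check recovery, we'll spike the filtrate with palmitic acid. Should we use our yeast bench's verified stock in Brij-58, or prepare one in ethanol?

A yeast recipe moving into Malassezia work makes me pause, because a carrier that suits one organism can make a good nutrient look useless to another. Lipid-starved M. furfur fails to grow on even 1 mM palmitic or oleic acid in Brij-58, although both feed it well in 1% Tergitol NP-40. Nobody knows whether Brij inhibits the cells or fails to deliver the acid.

Either explanation, however, needs living cells exposed to the detergent. Yours will have finished growing and been removed before the spike goes in, and the kit accepts Brij. A new stock would gain you nothing. Use the verified one, assay spiked and unspiked filtrate, and calculate recovery as usual.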